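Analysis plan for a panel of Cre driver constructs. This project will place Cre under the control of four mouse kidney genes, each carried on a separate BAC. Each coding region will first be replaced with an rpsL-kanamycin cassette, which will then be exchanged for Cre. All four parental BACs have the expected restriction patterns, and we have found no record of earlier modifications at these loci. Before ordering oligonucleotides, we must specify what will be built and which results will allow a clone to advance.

Build the cassette in both orientations at every locus, in parallel, and advance whichever intermediate remains stable. A single standard design is risky because the intermediate must propagate in E. coli, and its stability can depend on direction even though the cassette has its own promoter and is later removed. At human transthyretin, the opposite orientation is recoverable where the gene's direction fails. That evidence is limited to one locus and the cause is unknown, so each of our loci needs its own test.

**Design.** U is the 50 sense-strand bases before the start codon, and D is the 50 after the stop codon. Read the cassette from promoter to kanamycin end. Let A be its first 24 bases and B the reverse complement of its last 24. Primers are written 5′ to 3′.

| Orientation | Forward | Reverse |
|---|---|---|
| Opposite | U, then B | Reverse complement of D, then A |
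| Same | U, then A | Reverse complement of D, then B |

**Screening.** After recombineering and kanamycin selection, we will test both junctions by PCR in 96-well plates, pairing primers to suit each orientation. Positives will undergo restriction digestion and pulsed-field electrophoresis. Results will be recorded separately by locus and orientation. Colony counts and typical efficiencies will not be taken as evidence of usable clones.

**Advancement.** Verified DNA will be electroporated into a fresh streptomycin-resistant host, with selection for backbone and cassette, to separate it from unmodified BAC. A clone advances only if it retains the expected digest and streptomycin sensitivity after regrowth. If one orientation fails despite working controls, we will proceed with the other. If both pass, either may be used.

**Completion.** We will restore recombineering functions and exchange the cassette under streptomycin selection. Cre will always point in the gene's direction. Final clones will be retransformed, digested again, and sequenced across the insert and junctions.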